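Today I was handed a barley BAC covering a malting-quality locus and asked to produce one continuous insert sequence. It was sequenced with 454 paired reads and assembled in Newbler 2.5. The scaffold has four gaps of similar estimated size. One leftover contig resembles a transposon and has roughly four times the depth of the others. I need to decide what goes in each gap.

That depth suggests four collapsed copies. The contig's tips may continue into one copy's surroundings, so I shouldn't expect end-to-end agreement everywhere. Nor can I paste it in, since Newbler contigs can overlap.

I'll BLASTN each gap-facing kilobase against the contigs and keep correctly oriented hits entering the gap, initially above 95% local identity with E below 1e-10. I'll allow unaligned transposon tips, checking whether they match another gap's flank. Then I'll trim them, preserve the unique flank, and merge each overlap once. Otherwise I'd transplant sequence between loci.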